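Read hastily, a brain scan can seem to show a region tracking how valuable a choice is. The activity may partly reflect confidence, which climbs alongside value. Leaving confidence out amounts to fixing its effect at zero, and can enlarge the effect attributed to value.

Gene-knockdown screens can mislead when log abundance changes are divided by generations grown. If the changes aren't proportional, perhaps because some cells escape knockdown, false hits appear in every replicate. Both analyses report the failure of an assumption as an effect.

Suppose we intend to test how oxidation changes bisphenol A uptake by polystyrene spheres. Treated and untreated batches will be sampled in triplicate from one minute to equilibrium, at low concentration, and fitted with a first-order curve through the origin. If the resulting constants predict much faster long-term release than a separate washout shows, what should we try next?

Revisit the curve before blaming irreversible binding. As diffusion layers form inside the spheres, uptake briefly runs fast. This is the omitted contributor, like confidence, while first-order behaviour is the imposed time course, like proportionality. Triplicates will share the error. Unlike the screens' bias, it has a known direction: the constant comes out too large.

Forcing one exponential through zero can overstate k about tenfold while fitting well, and unequal inflation can make oxidation seem to raise a constant that it lowers. Refit each batch using q = qe − (qe − q0)exp(−kt), freeing q0 and dropping (0,0). Use those estimates to start an explicit transient model, with an initial rate that decays into the slower exchange. If this reproducibly removes the early residuals, take its k, which should lie closer to the washout value.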